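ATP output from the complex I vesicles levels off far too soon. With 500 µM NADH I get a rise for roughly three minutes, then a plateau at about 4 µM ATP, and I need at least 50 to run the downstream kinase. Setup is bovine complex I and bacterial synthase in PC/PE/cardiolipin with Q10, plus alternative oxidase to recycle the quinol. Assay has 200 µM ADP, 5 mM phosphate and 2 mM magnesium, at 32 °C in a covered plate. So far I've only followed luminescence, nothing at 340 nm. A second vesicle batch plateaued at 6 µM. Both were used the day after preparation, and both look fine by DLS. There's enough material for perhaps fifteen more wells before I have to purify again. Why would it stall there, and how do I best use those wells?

You are most likely running out of NADH. Consuming 500 µM in three minutes is plausible, and alternative oxidase will keep the chain turning even when little ATP is made. Complex I pumps four protons per NADH, enough for roughly one ATP, so exhaustion would mean a yield of only about 1%. That would point to leaky vesicles or many containing complex I without working synthase.

The other candidates are oxygen depletion and a misleading luminescence plateau. Your buffer holds about 230 µM oxygen, and 500 µM NADH needs 250 µM, so both could run out together. Luciferase also needs oxygen, and its response may flatten at micromolar ATP.

Use two wells to follow A340, with and without uncoupler. Absorbance bottoming out at three minutes confirms exhaustion, while little stimulation suggests poor coupling. Run four more to the plateau, then give one fresh NADH with minimal mixing, one thorough aeration, one both, and one a 10 µM ATP spike. Renewed synthesis identifies what ran out, although an instant jump on aeration may just be luciferase recovering. A weak spike response implicates detection, while a spike that decays suggests hydrolysis. Check standards up to 100 µM without vesicles, which costs you no material.

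Spend the next five on production. Try 100 to 200 µM NADH with 20 mM formate and formate dehydrogenase at about 1 U/mL, in shallow, uncovered, shaken wells. Raise ADP to 500 µM and magnesium to 5 mM. Run your usual vesicle loading and a quarter of it in duplicate, since slower respiration helps aeration keep up, plus an uncoupled control to reveal adenylate kinase background. Measure ATP in quenched, diluted aliquots over an hour. At your present rate, 50 µM needs about 25 to 40 minutes.

Keep the last four for the kinase, ideally running it during respiration, because the synthase can hydrolyse ATP once the gradient fades. If output still falls short, improve detergent removal and raise the synthase to complex I ratio in the next preparation.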